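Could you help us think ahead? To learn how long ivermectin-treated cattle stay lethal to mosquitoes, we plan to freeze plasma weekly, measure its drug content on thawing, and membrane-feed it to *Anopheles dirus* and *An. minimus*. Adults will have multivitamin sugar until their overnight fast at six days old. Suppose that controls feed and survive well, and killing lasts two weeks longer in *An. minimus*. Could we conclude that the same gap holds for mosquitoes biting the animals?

Decay in the freezer is the obvious worry, but measuring the drug on thawing tells you what you are feeding. I am more concerned that your test conditions differ from the real exposure, and only untreated insects vouch for them. A condition can be harmless alone and still change the response to a treatment, and it needn't do so equally in two species.

Your meal is such a condition. At equal ivermectin concentrations, plasma kills fewer *An. dirus* and more *An. minimus* than whole blood does. Nobody knows why. Continuous vitamins also raise the *An. dirus* LC50, by roughly 70%. Both effects would tend to widen your gap, so you couldn't claim those two weeks for cattle, and no shared correction would rescue them.

Before feeding, add fresh, compatible red cells to a hematocrit of 0.35, and take the meal concentration as 0.65 times the plasma value. This mixture isn't yet proven equivalent to fresh blood, so compare them in each species at matched, partly lethal concentrations. Give 5% multivitamin syrup with 5% sucrose for only 48 hours after emergence, then 10% sucrose alone. That appears to help control survival while avoiding most of the LC50 inflation.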